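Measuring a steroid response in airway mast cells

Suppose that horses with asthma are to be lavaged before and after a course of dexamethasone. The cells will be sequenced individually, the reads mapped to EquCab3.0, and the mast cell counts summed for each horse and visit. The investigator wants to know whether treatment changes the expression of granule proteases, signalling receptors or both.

Sorting responses by gene symbol can put a protease in the receptor column. In one or more annotations of this assembly, the gene called RET stands beside MS4A2 and FCER1A among the strongest lavage mast cell markers. It most likely encodes a tryptase, so a change in its counts could be mistaken for a steroid effect on a kinase.

Settle its identity before interpreting the treatment contrast. Look up RET, TPSAB1 and TPSB2 in the annotation used for counting, and use any named tryptase entry that has counts. Align the RET protein with the human tryptases NP_003285.2 and NP_077078.5. Accept it as tryptase if it matches closely, is roughly 275 residues long, retains the catalytic His-Asp-Ser triad and has its counts in the mast cells. A kinase of roughly 1,100 residues remains RET, and tryptase is then sought by searching the reference with the human proteins.

A match does not establish which paralogue responds, and the counts may pool several. For a matching entry, therefore, correct the gene mapping and report the dexamethasone fold change under "tryptase (annotated as RET)".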